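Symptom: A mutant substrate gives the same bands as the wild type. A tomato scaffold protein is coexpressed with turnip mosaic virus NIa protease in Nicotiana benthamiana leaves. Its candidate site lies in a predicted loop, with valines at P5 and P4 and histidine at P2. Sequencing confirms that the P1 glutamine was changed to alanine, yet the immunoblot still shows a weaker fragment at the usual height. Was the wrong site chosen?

Likely cause: The site may be correct. The added alanine can become P1′ for cleavage after the histidine, while the P5 valine takes over as P4. A gel cannot distinguish products that differ by one residue.

Action: Lay out the mutant region from P8 to P3′ and reposition the cut by one or two residues each way. Flag new alignments having valine at P4 and alanine, serine, glycine or threonine at P1′, even without a P1 glutamine. Asparagine at the new P6 or a basic new P2 adds suspicion. This protein is flagged upstream, so convert both original P2 and P1 residues to alanine and repeat the scan.

Verification: Infiltrate the wild type and both mutants side by side, each with active or inactive protease. Use tags at both termini in case one product is unstable. Score resistance by the loss of fragments, however much full-length protein remains.

Limits: Support for this remedy comes from just one substrate. Proving that the cut has moved requires terminal sequencing or mass spectrometry.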